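A clean DNA trace from a lizard's blood seems to mean one parasite. It may mean two. Certain primers designed for *Hepatozoon* copy its relative *Schellackia* more readily, and the favoured product hides the other until a more specific test is used.

A bacterial genome of nearly full length likewise seems complete. When built from short unpaired reads, it can lack many transfer RNA genes, whose repeated surroundings defeat assembly. By different routes, both procedures erase certain sequences while producing convincing output.

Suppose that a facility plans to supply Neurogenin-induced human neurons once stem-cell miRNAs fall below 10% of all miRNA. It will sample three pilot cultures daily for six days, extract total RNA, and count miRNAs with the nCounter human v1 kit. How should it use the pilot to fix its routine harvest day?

A threshold expressed as a share depends on everything in the denominator. If detection skips a large component, all the visible ones look too big. The kit stands where the primers and assembler stood, and the hidden component would be a miRNA that rises as neurons form. Stem-cell miRNAs would seem to linger, delaying harvest or condemning good batches.

No analogy identifies that component, but thin direct evidence does. The v1 kit can miss miR-124, for reasons unknown, even when qRT-PCR indicates that it dominates these neurons. Omitting four fifths of the total makes a true 5% read as 25%.

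The facility should therefore save RNA daily and choose qPCR targets from expected biology, including miR-124, as well as from the counts. It also needs two anchors, miRNAs measured well by both methods on that day. Each anchor's counts, multiplied by 2^(anchor Cq − miR-124 Cq), estimate the missing counts, Cq being the qPCR threshold cycle. Insert the average, recompute all shares, and only then set the day.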